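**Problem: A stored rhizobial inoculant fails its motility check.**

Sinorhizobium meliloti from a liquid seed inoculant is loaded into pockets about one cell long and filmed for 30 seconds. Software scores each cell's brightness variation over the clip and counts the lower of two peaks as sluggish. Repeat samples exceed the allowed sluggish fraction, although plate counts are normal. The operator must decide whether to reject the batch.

**Likely cause:** The pockets are only one cell long. Such confinement can send good swimmers into long slow spells, so a brief clip can mislabel them on every repeat.

**Check:** Divide the intensity standard deviation in sliding 5-second windows by the empty-pocket value. Look for single cells visiting both high and low levels. If none do, even in longer videos, keep the original score.

**Remedy:** Pool the windows with equal weight per cell. If two modes appear, fit two Gaussians and use their weighted crossing as the threshold. Provisionally count cells as persistently slow when over 90% of their windows fall below it, persistently fast when under 10% do, and switching otherwise. Vary these untested cutoffs. Report all three fractions, the clip length and, separately, the share of time spent slow. Note how many persistently slow cells match nonmotile controls.

**Decision:** Judge the batch by its persistently slow fraction against a good batch analyzed identically. If that fraction keeps shrinking as clips lengthen, it is only an upper bound, so record longer before rejecting anything.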